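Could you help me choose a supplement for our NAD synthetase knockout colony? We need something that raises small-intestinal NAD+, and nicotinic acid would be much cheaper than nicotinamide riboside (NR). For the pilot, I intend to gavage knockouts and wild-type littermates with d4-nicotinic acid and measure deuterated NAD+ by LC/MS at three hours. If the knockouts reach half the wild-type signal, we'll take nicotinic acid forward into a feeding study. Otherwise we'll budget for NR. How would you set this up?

Change the decision rule first, as it could make you reject a precursor that works. Nicotinic acid lifts total NAD+ in knockout small intestine nearly to the dosed wild-type level, but the rise shows up in unlabeled NAD+.

1. Split both genotypes into saline and tracer arms. Start at the molar equivalent of 400 mg/kg NR, and freeze the intestine at three hours.
2. Homogenize at 50 mg/mL in ice-cold 50% methanol. Combine 600 µL with 600 µL chloroform and spin at 13,000×g for 10 minutes at 4 °C. Repeat on the aqueous layer, then dry it, redissolve in water and filter.
3. Use standard curves to obtain NAD+ per tissue mass for M+0 through M+4, correcting for natural isotopes.
4. For each genotype, estimate dosed minus saline for unlabeled, labeled and total NAD+, with confidence intervals.

Whether dietary doses produce the same unlabeled rise is unknown, so budget for total NAD+ measurements and unsupplemented controls in the feeding study too. Take nicotinic acid forward if it clearly raises the knockouts' total above saline, however little deuterium appears.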